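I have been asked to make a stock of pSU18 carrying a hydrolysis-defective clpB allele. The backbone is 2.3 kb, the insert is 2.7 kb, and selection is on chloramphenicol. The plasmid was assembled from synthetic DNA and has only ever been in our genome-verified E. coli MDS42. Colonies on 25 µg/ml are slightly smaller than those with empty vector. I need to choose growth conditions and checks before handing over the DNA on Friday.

A mutant ATPase in this vector makes me pause over the dose. When a pSU8-family plasmid burdens its host, ordinary chloramphenicol selection can enrich copies with IS10 inserted just ahead of cat. The backbone gains 1.3 kb while the insert remains correct. Where that is possible, I would select at about 10 µg/ml from the first plate.

However, the element has to come from somewhere. MDS42 has had its insertion sequences removed and carries no IS10, and our stock has been verified. The DNA was synthetic, so it could not have collected a copy in an earlier host either. That leaves me no reason to lower the dose or run a dose comparison.

I will grow three colonies at the usual 25 µg/ml, miniprep them, and digest for the 2.3 and 2.7 kb bands. Then I will sequence the insert, since a costly gene can still suffer deletions or point mutations. I will freeze a correct clone straight away and use it for the large preparation.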